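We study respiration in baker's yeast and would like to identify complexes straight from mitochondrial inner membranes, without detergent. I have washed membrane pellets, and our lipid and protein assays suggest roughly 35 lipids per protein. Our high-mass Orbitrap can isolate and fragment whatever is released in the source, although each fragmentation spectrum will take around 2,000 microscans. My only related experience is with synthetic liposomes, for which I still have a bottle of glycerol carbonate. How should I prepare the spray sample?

Start with 5% (v/v) plain glycerol. Glycerol carbonate is a strong supercharger suited to liposomes carrying up to 1,000 lipids per protein. Your membranes have far less lipid to shed, and their crowding encourages aggregation that can interrupt long acquisitions. Glycerol, although normally removed, supercharges mildly while stabilizing membranes.

Homogenize the pellets in 500 mM ammonium acetate. Form vesicles by nitrogen cavitation near 750 psi for 20 minutes on ice, aiming for 100–200 nm. Wash on a 100 kDa filter, then adjust to about 300 μg/mL protein in the same buffer with the glycerol.

Spray from matched, uncoated 4–5 μm emitters with a platinum wire at 1.2–1.5 kV. Try −160 V desolvation, 300 °C and 5 V in the collision cell for surveys. Identify isolated complexes by electron-capture plus collisional fragmentation.

This recipe rests on bacterial membranes, so run a glycerol-free yeast aliquot at identical settings. Keep the additive if it resolves more complexes and sustains the signal throughout acquisition. Deeply buried proteins may escape detection either way.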